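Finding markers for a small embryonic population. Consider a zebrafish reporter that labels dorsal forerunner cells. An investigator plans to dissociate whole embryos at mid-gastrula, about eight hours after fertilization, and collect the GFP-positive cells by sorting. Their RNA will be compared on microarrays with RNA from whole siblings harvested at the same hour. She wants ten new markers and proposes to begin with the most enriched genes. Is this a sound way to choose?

It is. The top of an enrichment list can mislead when rare cells are sorted from whole larvae. In one line, sorted at five days and compared with mixed-stage animals, pancreatic enzymes take the leading places and some true markers lie a hundred or more places down. Stray pancreatic cells in the gate are one conceivable source, and carry-over judged against a younger reference is another.

Both routes require an exocrine pancreas, and a gastrula has none. Here the sorted cells and the reference both come from eight-hour embryos, so there is no reason to add an elastase assay or to pass over the leading genes.

The ordinary procedure applies. Set the gate with nonfluorescent embryos, collect replicate samples, and rank genes by their abundance in sorted cells relative to whole embryos. Genes also expressed elsewhere will have modest ratios, which matters little when the aim is a specific marker. The investigator should work down from the top, testing by whole-mount in situ hybridization, and keep the first ten that specifically stain forerunner cells.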